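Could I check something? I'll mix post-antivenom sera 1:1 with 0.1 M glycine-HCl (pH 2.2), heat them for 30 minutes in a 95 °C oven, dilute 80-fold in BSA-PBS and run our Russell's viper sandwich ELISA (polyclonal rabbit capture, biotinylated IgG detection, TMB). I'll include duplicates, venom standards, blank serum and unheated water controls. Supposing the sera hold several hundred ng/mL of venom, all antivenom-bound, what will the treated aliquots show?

Your TMB signal requires something to link the capture antibody to the biotinylated detector. Venom does that if two epitopes are accessible, whether or not it is still enzymatically active. Antivenom hides it by covering those epitopes.

The first risk is that acid and heat destroy the epitopes along with the complexes. Some large venom enzymes probably will be damaged. However, Russell's viper venom is rich in small, disulfide-stabilised proteins, particularly phospholipases A2, which tolerate acid and heat well, and polyclonal antibodies recognise many sites. An oven also warms tubes fairly slowly. For scale, 400 ng/mL becomes 2.5 ng/mL after the combined 160-fold dilution. If your detection limit is a few tenths of a ng/mL in the well, you would need to lose roughly 90% to miss it. Partial loss is much more likely.

The antivenom might also rebind after neutralisation. Serum buffering will leave the mixture above pH 2.2, but acid combined with this much heat should irreversibly unfold most antibody, and dilution slows any remaining rebinding.

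Could you get colour with no venom present? Antibodies that bridge rabbit IgG, or sticky aggregates, could cause it. Heating should inactivate the former, and dilution, BSA and washing should keep the latter small. Blank serum containing antivenom and given the same treatment should therefore stay near background.

I expect the treated aliquots to be clearly positive, while the unheated water controls read at or near blank. That difference would indicate venom released from antivenom. The calculated concentration may be lower than the true total, so for quantitative results, put venom-spiked serum with antivenom through the whole treatment to measure recovery, and correct for the full 160-fold dilution if the 80-fold step follows the 1:1 mixing.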